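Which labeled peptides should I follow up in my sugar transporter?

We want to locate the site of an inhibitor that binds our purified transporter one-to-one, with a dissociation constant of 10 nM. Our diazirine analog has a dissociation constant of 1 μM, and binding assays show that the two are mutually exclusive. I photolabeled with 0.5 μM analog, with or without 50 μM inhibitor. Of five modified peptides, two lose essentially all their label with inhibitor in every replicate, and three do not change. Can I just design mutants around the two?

Patterns like this arise because an activated diazirine reacts with whatever is nearby, both in a binding pocket and on greasy surfaces where the probe collects. Adding the parent distinguishes these, provided it can keep the probe out of the pocket. That can fail with small, weak, hydrophobic ligands, which may be outcompeted by their own probe or share a cavity with it. Unprotected sites then have to stay unresolved.

Your inhibitor is much tighter than its probe, and they cannot bind together, so yes, use the ordinary filter.

1. Confirm the expected protection. The fraction of label remaining is (1 + P/Kp)/(1 + P/Kp + L/KL), where P and L are free probe and inhibitor concentrations, and Kp and KL are their dissociation constants. Your nominal values give 1.5/5,001.5, or about 0.03%. Even if detergent lowered the free inhibitor tenfold, protection would be essentially complete.
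2. Check the spectra for all five adducts, assign residues where possible, and note any stretches without coverage as untested.
3. Divide each peptide's labeled peak area by its labeled plus unlabeled area, and compare conditions across your replicates. This guards against mistaking poor peptide recovery for protection.
4. Keep the two protected peptides. Report the other three as labeling outside the inhibitor's high-affinity site. You do not need further titrations to set them aside.
5. Dock probe and inhibitor near the protected residues, using the conformation the inhibitor stabilizes. The reactive group can reach a residue a little beyond the inhibitor's own contacts, so choose substitutions from the modeled lining.
6. Measure expression, baseline transport and inhibitor response for each mutant. A transporter that works normally but needs much more inhibitor is good evidence that you have found the site.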